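Anyone buying beads coated with an astrocyte antibody would expect them to capture astrocytes, the brain's support cells. In juvenile mouse forebrain, however, ACSA-2 beads also bring down many cells of the myelin-forming lineage, probably because some display the same antigen. Their RNA is then read as astrocyte RNA.

Electrophysiologists meet a related surprise in G42 mice. The line's fluorescent tag identifies rapidly firing neurons in neocortex, but in a region devoted to smell it marks a slower population. Both tools earned their names in a limited survey, and select other cells beyond it.

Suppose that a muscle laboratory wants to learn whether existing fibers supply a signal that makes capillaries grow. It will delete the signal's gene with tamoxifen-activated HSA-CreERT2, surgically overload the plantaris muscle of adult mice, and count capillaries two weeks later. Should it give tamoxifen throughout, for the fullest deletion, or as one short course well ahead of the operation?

This tool, too, is leaving the conditions that made its name. Its skeletal actin promoter chooses cells as the antibody and tag do, and overload presents it with new candidates: the maturing offspring of muscle stem cells, called satellite cells. If these supply the signal, losing it could cut capillary growth, and fibers would get the credit. Unwanted cells can be removed from a suspension, but these belong to the response under study, so the solution lies in timing.

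The short course is better. The driver can be considered fiber-specific only while satellite cells lie dormant, since dosing during overload appears to delete in their offspring, probably before they join fibers. Give five daily doses ending two weeks before surgery, and measure the expression that fusion restores by in situ hybridization. Laboratories report differing results, so test sorted differentiating muscle cells for deletion three to seven days after surgery.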